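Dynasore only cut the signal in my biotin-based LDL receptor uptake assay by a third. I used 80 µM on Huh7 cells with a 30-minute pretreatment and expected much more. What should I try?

My first bet is serum or BSA in the medium, since dynasore binds serum proteins and loses activity. I'd check these in order:

1. Remove protein and keep the drug present. Rinse twice and use serum-free, BSA-free medium, remembering that lipoprotein-deficient serum counts too. Include 80 µM dynasore in the prewarmed uptake medium, because inhibition reverses within minutes of washout.
2. Check the strip. A labeled dish kept on ice and stripped should retain under about 5% of the total surface signal. Anything left looks like resistant uptake, so make fresh reducing buffer and subtract that background.
3. Shorten uptake to about 5 minutes. LDL receptor recycles quickly, so controls plateau while inhibited cells catch up.
4. Replace the stock if it is old or repeatedly thawed, and freeze single-use aliquots in dry DMSO.

The quickest way to separate these is a 5-minute fluorescent transferrin uptake with an acid wash, comparing DMSO and dynasore in both your current medium and protein-free medium. Inhibition only without protein implicates the medium, failure in both suggests the stock, and strong inhibition in both points to your biotin protocol.

If the block remains partial, try 30 µM Dyngo-4a, also without serum. Both drugs have off-target effects, so confirm with dynamin K44A before calling the remainder dynamin independent.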